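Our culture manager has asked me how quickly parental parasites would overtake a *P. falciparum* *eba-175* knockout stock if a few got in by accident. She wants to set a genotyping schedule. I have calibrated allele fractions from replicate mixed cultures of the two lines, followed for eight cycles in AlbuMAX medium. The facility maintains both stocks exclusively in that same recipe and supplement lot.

The stocks live in exactly the medium that was tested. I would want parallel serum cultures if I were judging this ligand's importance more broadly, because AlbuMAX can mask a large cost. Here, the AlbuMAX cost is the one that governs takeover, so these data suffice.

I will fit ln(parent/knockout) against cycle to obtain the slope s. If it is positive, going from an initial ratio R₀ to an unacceptable ratio R takes ln(R/R₀)/s cycles. I will schedule genotyping sooner than that, using the upper confidence limit for s.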